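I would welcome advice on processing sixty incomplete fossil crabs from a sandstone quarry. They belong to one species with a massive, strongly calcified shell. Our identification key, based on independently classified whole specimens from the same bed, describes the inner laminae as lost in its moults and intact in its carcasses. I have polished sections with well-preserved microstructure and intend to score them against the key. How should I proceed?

Decapods resorb part of their inner cuticle before shedding, and lamination can distinguish moults wherever that process leaves a visible trace. Trouble arises in thin-shelled prawns, where a moult may keep the same fine layers as a carcass and a rule imported from lobsters gives false carcasses. Your crabs are heavily calcified, and your key already ties the feature to independently identified material of the same species and bed. Go ahead with your plan.

Use the body position that the key specifies, and compare animals of similar size. Identify the outer and inner faces of each section before scoring, and make sure the inner margin has survived preparation. Then assign those with the characteristic loss of laminae to the moult group and those with complete lamination to the carcass group, at the level of confidence the key allows.

Leave damaged or ambiguous sections unassigned. Photograph each one and note that its label rests on cuticle structure. You would need to validate the feature afresh before extending the key to another species.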